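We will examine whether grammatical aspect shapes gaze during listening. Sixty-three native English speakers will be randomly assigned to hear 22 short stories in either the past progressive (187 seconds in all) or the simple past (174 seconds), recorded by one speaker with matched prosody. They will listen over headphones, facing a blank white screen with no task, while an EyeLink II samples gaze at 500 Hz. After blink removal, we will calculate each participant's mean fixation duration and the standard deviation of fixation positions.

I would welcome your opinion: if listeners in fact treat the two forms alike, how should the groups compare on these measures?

Let's suppose grammar does nothing and see what still separates the groups. The speaker, prosody and screen are shared, and random assignment spreads individual gaze habits without systematic bias. We are left with 187 seconds against 174, a difference of 13 seconds or about 7%.

That would matter if we counted fixations or summed the distance travelled, since both accumulate with time. But we are taking a mean and a standard deviation. At roughly two or three fixations a second, each person gives us several hundred, and another thirty or so mainly make those estimates slightly more precise.

Could time matter because behaviour changes as people listen? Gaze may wander, the headband may slip, and fixations may lengthen with boredom. Even if fixations in the extra 13 seconds were 20% longer, the overall mean would move by only about 1%. If gaze position drifted as an unbounded random walk, its spread would grow by about 4%, and even pure steady drift would give only about 7%. Real gaze tends to return toward the middle of the screen, so we expect less. Differences between people on a blank screen are likely to be tens of percent, which would swamp such shifts with about 31 per group.

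So if listeners treat the forms alike, we expect similar mean fixation durations and similar spreads of fixation position, differing by ordinary sampling noise. The progressive group may make about 7% more fixations in total, but the longer recording should not create an appreciable difference in either planned measure.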